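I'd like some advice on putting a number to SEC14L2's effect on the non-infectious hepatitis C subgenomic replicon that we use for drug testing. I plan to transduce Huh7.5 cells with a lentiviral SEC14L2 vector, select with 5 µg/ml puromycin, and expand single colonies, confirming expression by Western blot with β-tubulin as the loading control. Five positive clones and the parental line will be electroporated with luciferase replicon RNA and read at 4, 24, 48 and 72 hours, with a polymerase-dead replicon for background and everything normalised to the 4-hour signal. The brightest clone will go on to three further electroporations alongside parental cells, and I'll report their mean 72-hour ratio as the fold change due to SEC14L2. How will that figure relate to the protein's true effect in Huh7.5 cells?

Consider one founding cell. It comes from a heterogeneous Huh7.5 population whose members differ heritably in how well they support hepatitis C replication. It acquires a vector at its own integration site, survives puromycin, and divides for weeks. Its descendants carry SEC14L2 together with all the founder's peculiarities, whereas the parental culture remains an average of many lineages.

After electroporation, the cell spends the first hours translating input RNA. The 4-hour normalisation therefore corrects for delivery and initial translation. Over the next three days it must build replication membranes and supply host factors, and here its inherited permissiveness compounds. Neither the polymerase-dead control nor the Western blot separates that from SEC14L2's contribution.

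Clonal differences would be tolerable if small beside the protein's effect. However, Huh7-derived clones can differ severalfold or more, and a drug-testing replicon is probably already culture-adapted, so its benefit from SEC14L2 may be modest. Choosing the brightest of five then favours a permissive background, high expression, or both. Three fresh electroporations remove the luck of the first measurement, but faithfully reproduce the clone's inherited advantage.

The reported ratio will most likely overestimate the true effect, possibly severalfold, and could show enhancement even if SEC14L2 did nothing. A better figure would come from independently transduced polyclonal SEC14L2 pools compared with empty-vector pools selected in parallel, or from inducible expression switched on and off in the same cells. The brightest clone can still serve for drug testing, but its ratio describes that cell line alone.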